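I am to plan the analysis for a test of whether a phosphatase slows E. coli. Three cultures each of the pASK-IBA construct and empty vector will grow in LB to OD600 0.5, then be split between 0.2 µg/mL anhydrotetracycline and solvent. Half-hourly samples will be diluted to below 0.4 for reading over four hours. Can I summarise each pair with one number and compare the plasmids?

Photometer saturation would be the obvious objection, but the samples are being diluted.

I do notice that I'll be subtracting a treated control, which eats into the result whenever that control mimics the treatment. Blank virus particles do this in bacterial capture assays, sticking unaided and making true capture look weaker. For that to matter here, induction would have to slow the empty-vector cells. It can when anhydrotetracycline goes in at inoculation, even though plasmid-free cells tolerate it, and a protein's effect may then be buried.

But ours goes in at 0.5, a timing that can avoid that slowdown with this medium, dose and vector family. The ordinary comparison stands, provided the induced and solvent empty-vector curves overlap in our strain. For each half I'll calculate log2(OD at two hours / OD at induction), then subtract uninduced from induced. I'll compare those differences between plasmids, reading a more negative value for the phosphatase as inhibition.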